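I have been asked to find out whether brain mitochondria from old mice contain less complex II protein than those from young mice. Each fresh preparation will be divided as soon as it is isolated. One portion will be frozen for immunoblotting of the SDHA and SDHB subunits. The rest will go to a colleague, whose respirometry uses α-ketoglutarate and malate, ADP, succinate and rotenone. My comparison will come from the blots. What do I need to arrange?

That substrate sequence would worry me if I were comparing succinate rates. In mouse brain mitochondria, beginning with α-ketoglutarate/malate in place of glutamate/malate takes roughly 40% or more off the later rate, even under rotenone, and can disguise a group difference.

But my portions go into the freezer without ever entering the chamber, and I am measuring protein abundance. Nothing added during respirometry can reach them.

I will blot as usual, loading equal protein with both ages on each gel, staying within the linear range, and normalising the subunit bands to total protein.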